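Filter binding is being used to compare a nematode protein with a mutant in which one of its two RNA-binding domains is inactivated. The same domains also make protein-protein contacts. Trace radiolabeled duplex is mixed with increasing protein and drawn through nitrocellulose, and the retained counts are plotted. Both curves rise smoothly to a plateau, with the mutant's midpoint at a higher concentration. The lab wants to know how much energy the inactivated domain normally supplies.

A filter retains RNA whether one protein holds it or several do. For one protein at free concentration p, the bound fraction is p/(Kd + p), so the midpoint equals Kd. In the idealized case where n proteins assemble together on the RNA, it becomes pⁿ/(K + pⁿ). The midpoint is now K^(1/n), and the overall dissociation constant K includes protein-protein contacts.

It follows that RT ln[midpoint(mutant)/midpoint(wild type)] measures the domain's contribution only when stoichiometries match. That cannot be assumed, because disabling a domain can enlarge a self-associating protein's complex even as binding weakens.

Therefore, size both complexes by gel filtration at three or more protein concentrations bracketing each midpoint. Immunoblot the fractions, and run RNA and protein separately as controls. Increasing mass suggests multimers, and light scattering can clarify uncertain compositions.

If stoichiometries agree, calculate the energy. Otherwise, present apparent affinities with sizes and test isolated domains confirmed to be monomeric. The bias has no predictable sign, since avidity strengthens apparent binding while sequestration weakens it.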